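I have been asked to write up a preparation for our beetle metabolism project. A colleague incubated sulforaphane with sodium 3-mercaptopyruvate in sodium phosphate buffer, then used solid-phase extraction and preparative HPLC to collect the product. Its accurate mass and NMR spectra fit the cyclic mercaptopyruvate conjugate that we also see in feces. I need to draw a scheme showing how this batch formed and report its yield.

Could this product have come from something else during cleanup? That matters when an animal or tissue extract starts from the cysteine conjugate. A 4-amino analogue, one dalton lighter and still carrying cysteine's nitrogen, can then become this hydroxy compound during purification, falsely suggesting transamination.

But our flask started with mercaptopyruvate and held no cysteine or ammonia. Nothing could supply that amino group, so I have no precursor to seek or nitrogen to trace. I will draw thiol addition followed by ring closure, and calculate yield as moles isolated divided by moles of limiting reagent.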